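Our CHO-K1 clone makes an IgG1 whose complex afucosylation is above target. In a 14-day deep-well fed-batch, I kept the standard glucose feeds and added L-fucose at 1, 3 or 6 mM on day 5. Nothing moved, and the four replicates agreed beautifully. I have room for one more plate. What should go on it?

A flat response to fucose boluses on full glucose can conceal a useful additive, however tight the replicates. Use the plate to swap 0, 8, 17, 33 and 67% of the glucose, by mass, for fucose at every feed from day 4. Reduce the share if glucose becomes depleted, and pick the lowest that meets your target with acceptable titer.

Success varies between labs, and nobody should credit the ratio yet, since dose and timing change too. Test that with parallel wells receiving identical fucose additions and undiminished glucose.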